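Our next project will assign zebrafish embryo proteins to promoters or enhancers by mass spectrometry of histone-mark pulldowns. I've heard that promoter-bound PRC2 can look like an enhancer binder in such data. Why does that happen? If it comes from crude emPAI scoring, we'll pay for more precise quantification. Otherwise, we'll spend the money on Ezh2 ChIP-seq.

The cause is unproven, and the observation comes from mouse embryonic stem cells. Roughly, measured H3K4me3/H3K4me1 ratio = true association ratio × relative recovery × scoring error. Spreading across regions low in both marks might bring the first term near one, and either remaining term might tip the product toward H3K4me1.

Better quantification addresses only the last term, while ChIP-seq locates the protein whichever term is responsible. Fund the ChIP-seq. As a precaution in your embryos, flag Polycomb subunits and leave near ties ambiguous until sequencing places them.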